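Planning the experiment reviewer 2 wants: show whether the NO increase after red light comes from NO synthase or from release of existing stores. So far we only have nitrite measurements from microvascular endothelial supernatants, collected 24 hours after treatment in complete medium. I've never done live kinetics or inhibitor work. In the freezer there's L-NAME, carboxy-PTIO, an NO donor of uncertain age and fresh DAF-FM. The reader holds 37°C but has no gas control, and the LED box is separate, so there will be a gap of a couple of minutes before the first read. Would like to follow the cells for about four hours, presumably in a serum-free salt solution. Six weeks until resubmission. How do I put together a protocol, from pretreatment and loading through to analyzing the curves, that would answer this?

Compare light and sham, each with and without L-NAME. A response that L-NAME abolishes indicates NO synthase, while an early one that survives it supports stores. Your reading gap is tolerable because DAF-FM accumulates signal irreversibly.

1. Spend week one piloting loading, buffer and four-hour cell survival. Confirm that your dye is the diacetate, and buy fresh donor, such as DEA NONOate.
2. Grow confluent cells in black, clear-bottom plates, with four to six wells per condition. Use HBSS containing calcium, magnesium, glucose, 8 mM sodium pyruvate, 20 mM HEPES and 100 µM L-arginine at pH 7.4, without bicarbonate or phenol red. Arginine matters because omitting it biases against the synthase. Leaving complete medium also changes the cells' fuel, which can erase or reverse the red light response in retinal pigment epithelial cells. Endothelium may differ, so pilot light and sham with pyruvate plus glucose, glucose alone and no fuel, then keep one recipe throughout.
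3. Pretreat with 1 mM L-NAME or vehicle for an hour, and keep it present throughout. Avoid overnight treatment, which could deplete stores too.
4. Load 5 µM dye during the last 30 minutes, wash and rest for 20 minutes. Add 100 to 200 µM carboxy-PTIO to separate wells, treating it as supporting evidence because it can distort DAF signals.
5. Include unstained cells, illuminated cell-free wells, 100 µM donor, and 1 µM ionomycin with and without L-NAME. That last pair shows whether inhibition worked.
6. Record a ten-minute baseline, give your original light dose with a temperature-matched sham, and keep the transfer time fixed. Read from below at about 495/520 nm every five minutes, with the lid on.
7. Subtract blanks and each well's baseline. Compare the initial jump and later slope, using daily means from four independent runs in weeks two to four. Test the light by inhibitor interaction with repeated measures two-way ANOVA.

Alongside this, repeat your 24-hour nitrite experiment with L-NAME and medium-only blanks. It ties the mechanism to your original result and is your fallback if the dye leaks or the cells deteriorate, in which case shorten the kinetics to two hours. Partial inhibition suggests both sources contribute, and any resistant signal is best described as "consistent with release from stores."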